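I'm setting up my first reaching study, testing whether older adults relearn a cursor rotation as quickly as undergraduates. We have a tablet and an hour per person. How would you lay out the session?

I'd use baseline, rotation, washout and the same rotation again. At about five seconds per trial, this takes 40 minutes, leaving time for consent, breaks and a brief cognitive screen.

Start with 20 practice reaches and 60 baseline trials, the last 20 without the cursor. Follow with 120 trials of a 45° rotation, 8 no-cursor trials, 140 washout trials with normal feedback, 120 relearning trials and 8 more no-cursor trials. Before no-cursor blocks, tell people to drop any strategy and reach straight at the target, which estimates implicit adaptation. The second estimate may be a little smaller even if relearning is faster, since washout feedback can itself dampen later implicit adaptation.

Use four targets 8 cm out, hide the hand and counterbalance rotation direction within each group. Ask for quick slicing movements under about 500 ms, but allow generous reaction times, since rushing suppresses aiming and could penalize older adults.

Measure hand angle at peak speed, and compare mean baseline-corrected angle over the first 16 to 24 trials of each exposure. The age by exposure interaction tests whether savings differ, which matters because older adults may also learn more slowly initially. Thirty per group will only detect fairly large differences. If overnight retention is your real interest, relearn the next day instead.

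Pilot with three older adults, checking that washout reaches baseline. If it doesn't, lengthen it and shorten relearning. Keep breaks away from rotation onsets, and ask everyone to bring their reading glasses.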